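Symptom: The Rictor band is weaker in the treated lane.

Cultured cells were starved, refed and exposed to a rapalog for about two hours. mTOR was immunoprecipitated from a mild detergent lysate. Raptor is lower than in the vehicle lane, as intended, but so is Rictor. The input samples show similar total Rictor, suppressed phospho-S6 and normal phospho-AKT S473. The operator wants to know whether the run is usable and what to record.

Cause: This pattern can arise in a sound experiment, because precipitates and phosphorylation blots measure different things. A partner appears on the beads only if its association survives extraction, whereas phospho-AKT depends on kinases, phosphatases and feedback in the cell. Brief rapalog exposure can reduce recovery of both partners even while its signaling effect remains selective for mTORC1. Repeating the run until Rictor looks even may discard a real result.

Action:

1. Check the mTOR band, then treat Rictor as an outcome, never as a fixed control. Divide each partner by precipitated mTOR, and divide the treated ratio by the vehicle ratio. Poorer mTOR capture alone does not explain a value below one.
2. Repeat with starved, refed vehicle and refed drug samples. Refeeding can add roughly a third to the Rictor signal. A treated value near the starved level suggests a blocked increase, and one below it suggests loss of existing association.
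3. Standardize timing. Starve for twelve hours, adding drug for the last hour and keeping it through one hour of refeeding.
4. Read both partners, phospho-S6 and phospho-AKT from the same lysates, in about four or more matched biological replicates.
5. Verify with a reciprocal precipitation or second assay. If detection used native antibodies, include a denaturing blot to check for epitope masking.
6. Test whether kinase inhibition is sufficient, using an ATP-competitive inhibitor at the lowest dose that suppresses substrate phosphorylation. Such drugs can lower phospho-AKT with little effect on recovery.

Reporting: Record a reproducible drop as "reduced recoverable mTOR-Rictor association with preserved AKT phosphorylation." Do not infer that mTORC2 stopped signaling or fell apart before lysis.

Limits: The mechanism is unknown, and these details rest on a single cell line and detergent. Recheck them with your own cells, buffer and feeding schedule.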